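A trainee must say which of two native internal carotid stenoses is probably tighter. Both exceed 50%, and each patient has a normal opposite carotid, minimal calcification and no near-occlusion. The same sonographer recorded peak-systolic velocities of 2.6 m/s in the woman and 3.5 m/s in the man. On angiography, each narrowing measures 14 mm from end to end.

**1. When can ranking by velocity mislead?**

It can mislead when lengths differ. From roughly 7 mm upward, longer lesions tend to have faster jets for the same area and so appear too tight.

**2. Does that affect this pair?**

No. Both measure 14 mm, so dividing length by area cannot change their order. Read the velocities as usual: the man's lumen is probably smaller.

**3. What remains uncertain?**

Velocity is an imprecise guide, and reports on the length effect conflict. Check it against your own reference imaging before comparing unequal lesions.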